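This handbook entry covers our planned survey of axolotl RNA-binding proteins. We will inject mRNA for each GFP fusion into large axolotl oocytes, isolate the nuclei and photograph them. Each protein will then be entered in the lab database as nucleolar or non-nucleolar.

1. Include a fibrillarin marker so that you can identify the nucleoli.
2. Enter enriched fusions as nucleolar, but leave negatives open. In full-grown frog oocytes, some true nucleolar residents enter the nucleus without visibly collecting in nucleoli, which is reason to check in axolotl.
3. Inject the same mRNA batch for each negative into embryos and image after gastrulation, because embryos can reveal accumulation that oocytes miss.
4. Count embryo enrichment as nucleolar. If both stages are negative, blot for intact protein, then try a smaller or relocated tag before completing the entry.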